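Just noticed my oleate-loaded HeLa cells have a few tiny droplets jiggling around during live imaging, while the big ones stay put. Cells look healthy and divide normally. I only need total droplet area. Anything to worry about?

No, that's normal. Small lipid droplets jiggle with thermal and cytoplasmic motion and sometimes travel along microtubules, while large ones are hemmed in by their surroundings. The movement won't meaningfully affect total area unless it blurs them or gets them counted twice.

- Keep exposures short, around 100 ms or less, so the small droplets look round and sharp.
- If you project z-stacks, acquire them quickly, since a moving droplet can appear in two places.
- Use the same threshold and minimum object size across conditions, and report area per cell.

A few tiny droplets contribute very little to the total anyway, so carry on as you are.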